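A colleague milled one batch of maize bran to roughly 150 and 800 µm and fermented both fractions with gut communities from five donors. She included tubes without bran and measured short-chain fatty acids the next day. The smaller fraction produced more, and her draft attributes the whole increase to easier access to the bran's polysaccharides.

Her controls cannot support that claim. Particles with no food value can modestly boost these acids, finer ones most, even after 24 hours in 5% glucose. She should culture the same communities with washed inert beads of both sizes, at several masses spanning 0 to 500 mg per 2 mL. Every tube in that series needs equal glucose, because starvation would conceal the effect. She can then roughly compare bead and bran size gaps within donors at similar surface area. Reports from different labs conflict, so she must check the effect herself.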